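Equal particle counts would have persuaded me that two batches of antiviral interfering particles were equally potent. Apparently, batches started with very few particles per cell can count normally yet suppress virus poorly, probably because particles missing the interfering segment accumulate.

I also read that a designed helical protein can resist heat yet barely bind its target, possibly because its helices sit wrongly. Only binding measurements identify the crosslinks that help. In both cases, samples can agree on an easy measure and differ in performance.

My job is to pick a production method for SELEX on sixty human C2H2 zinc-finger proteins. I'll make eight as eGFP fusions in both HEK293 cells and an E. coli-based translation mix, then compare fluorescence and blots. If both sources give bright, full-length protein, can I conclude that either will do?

Again I'd be measuring something short of the job, which lets duds pass. Brightness is my particle count, and band size my heat resistance. I could approve both sources and lose most of the motifs.

Neither is a good starting point. Lysate yields motifs about one time in six and bacterial translation one in ten, while wheat germ extract manages about half. That is experience, with no known mechanism. I'll default to SP6 wheat germ reactions, at 5 µL per selection per cycle. To compare sources, I'll run matched constructs, including known binders, in one batch and count reproducible motifs.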